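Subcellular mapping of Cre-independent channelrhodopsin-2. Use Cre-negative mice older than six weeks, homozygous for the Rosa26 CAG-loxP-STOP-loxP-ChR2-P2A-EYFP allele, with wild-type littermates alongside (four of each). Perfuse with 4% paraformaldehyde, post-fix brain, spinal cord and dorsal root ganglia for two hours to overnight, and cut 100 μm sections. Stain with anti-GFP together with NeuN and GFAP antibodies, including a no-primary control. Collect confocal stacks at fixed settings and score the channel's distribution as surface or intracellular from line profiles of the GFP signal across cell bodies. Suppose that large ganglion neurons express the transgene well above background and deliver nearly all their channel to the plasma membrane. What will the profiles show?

P2A makes the ribosome skip a peptide bond, so ChR2 and EYFP are released mostly as separate proteins. Anti-GFP therefore follows soluble EYFP, wherever the channel goes. The small unskipped fraction may add a faint rim, but free EYFP will dominate.

Profiles across the large ganglion neurons will show a broad signal filling the cytoplasm and usually the nucleus, well above wild-type levels, without strong peaks at the edges. They would be scored as intracellular even though nearly all the channel is at the surface. This stain identifies expressing cells only. To locate the channel, use an antibody against ChR2 itself or a direct ChR2-EYFP fusion allele such as Ai32.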